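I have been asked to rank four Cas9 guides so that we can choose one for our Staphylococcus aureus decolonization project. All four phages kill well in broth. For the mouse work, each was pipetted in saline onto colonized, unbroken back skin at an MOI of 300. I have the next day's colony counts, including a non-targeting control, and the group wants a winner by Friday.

Before ranking anything, I need to know that these guides had time to act. A little saline dries on skin in about 15 minutes. The phage may inject its DNA by then, but making Cas9 and killing take hours and probably require hydrated cells. I could be ranking noise.

I'll request a repeat with every phage, including the control, in an antimicrobial-free hydrogel left wet on the patch. The drying explanation is unproven, so I'll keep a targeting and non-targeting pair in saline. Then I'll rank by log reduction against the gel control.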